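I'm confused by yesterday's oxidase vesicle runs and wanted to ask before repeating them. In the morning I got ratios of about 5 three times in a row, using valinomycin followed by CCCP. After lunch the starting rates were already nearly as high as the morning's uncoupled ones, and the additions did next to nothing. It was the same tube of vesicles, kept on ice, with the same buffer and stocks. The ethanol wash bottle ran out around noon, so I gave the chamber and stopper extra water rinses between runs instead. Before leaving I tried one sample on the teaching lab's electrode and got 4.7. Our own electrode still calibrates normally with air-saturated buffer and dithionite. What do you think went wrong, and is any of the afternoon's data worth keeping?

Almost certainly, CCCP and valinomycin carried over. Both stick to the chamber and stopper, and water removes them poorly, so your vesicles were uncoupled from the start. The teaching lab's 4.7 shows that the vesicles were fine, and calibration wouldn't reveal this contamination.

1. Wash the chamber, stopper and stir bar three times with ethanol, then thoroughly with water, and resume this between runs.
2. Run a fresh sample. A ratio near 5 confirms the diagnosis.
3. If it stays low, soak with 1% fatty-acid-free BSA, then replace the electrode membrane and O-ring if necessary.

Keep the morning's data and the 4.7, but exclude the afternoon's starting rates and ratios from your electrode. The final rates with both ionophores remain usable as uncoupled activities if they match the morning's.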